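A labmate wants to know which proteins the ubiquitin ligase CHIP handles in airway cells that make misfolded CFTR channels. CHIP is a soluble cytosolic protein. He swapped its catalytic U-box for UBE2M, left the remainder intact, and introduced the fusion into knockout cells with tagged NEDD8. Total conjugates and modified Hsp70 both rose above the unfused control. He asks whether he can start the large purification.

Removing just the catalytic domain is what most researchers would try first, and it is appropriate here. That design becomes risky when the ligase itself spans the membrane repeatedly, because the fusion may be made but scarcely transfer NEDD8. Short cytosolic fragments then need testing in parallel. In his experiment, the membrane spans belong to CFTR, while CHIP has none, and his blots already demonstrate transfer. He should go ahead with this construct, purify the tagged proteins alongside his controls, and validate hits using intact CHIP.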